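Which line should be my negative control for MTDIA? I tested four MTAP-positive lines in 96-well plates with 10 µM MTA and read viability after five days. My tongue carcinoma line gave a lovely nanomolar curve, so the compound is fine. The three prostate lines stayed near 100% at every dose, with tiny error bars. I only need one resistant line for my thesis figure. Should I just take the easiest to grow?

**Accepted answer:** None of them qualifies yet. A line that looks untouched for most of a week can have a nanomolar IC50 by day 12. Your tongue line shows that the compound works, but says nothing about how long prostate cells need.

Rerun for at least 12 days. Use a wide MTDIA series from about 1 nM at 0, 10 and 20 µM MTA, each with its own inhibitor-free control. Keep the 20 µM arm, since too little MTA can also hide sensitivity. Replace medium and both compounds every 48 hours. On days 4, 8 and 12, count viable cells in an aliquot and move the remainder to larger vessels.

Correct for the cells removed, divide by the matching MTA-only count, and find the dose giving 0.5. Keep going if that dose is still dropping, and quote it with the day and MTA level.

Slow responders may buy time by raising MTAP protein, but that link is only correlative, so a blot won't settle this. Your negative control has to stay flat for the whole run.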